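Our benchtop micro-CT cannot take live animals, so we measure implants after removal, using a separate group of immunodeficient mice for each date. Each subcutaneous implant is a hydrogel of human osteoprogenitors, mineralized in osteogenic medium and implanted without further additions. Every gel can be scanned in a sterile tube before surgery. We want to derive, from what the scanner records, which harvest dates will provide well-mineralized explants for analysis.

The decisive detail is that these gels enter a site outside bone with no osteoinductive factor. Nothing guarantees continued deposition, and each mouse gives only one reading.

1. Begin with the signal. A hydroxyapatite phantom converts attenuation to mineral density. Voxels above a fixed threshold give a volume V and a mean density D, so mineral content is M = V × D.

2. Write the balance for an implant: M(t) = M(0) + mineral deposited − mineral removed. Choosing a late harvest assumes that deposition keeps ahead of removal.

3. Ask what would sustain deposition. BMP-2 does so by inducing bone. Existing mineral alone may not, and removal can win. Without BMP-2, expect detectable mineral in weeks 1 to 3, but little or none from about week 5. A published rising curve therefore applies only if its implants were treated like yours.

4. Remove differences in starting load by calculating retention, R(t) = M(t)/M(0), from each gel's own preimplantation scan at identical settings. This makes separate groups comparable.

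5. Make sure M(0) is measurable. Use supersaturated calcium and phosphate for the first three days of induction, and confirm visibility before surgery. A larger starting value does not establish that deposition will continue.

6. Note that a single late value near zero cannot reveal when the mineral was lost. Harvest small pilot groups weekly through week 5, plot R against time, and confirm mineral by histology. This check matters because the expected timing has limited support and may depend on donor, gel and load.

7. The schedule follows. Harvest the main groups at weeks 1, 2 and 3, stopping sooner if pilot retention falls substantially. If later explants are required, change the balance by adding BMP-2 at implantation, and allow for host-derived mineral.

The same dates cannot be assumed for dense ceramics, bone defects or constructs delivering growth factors.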